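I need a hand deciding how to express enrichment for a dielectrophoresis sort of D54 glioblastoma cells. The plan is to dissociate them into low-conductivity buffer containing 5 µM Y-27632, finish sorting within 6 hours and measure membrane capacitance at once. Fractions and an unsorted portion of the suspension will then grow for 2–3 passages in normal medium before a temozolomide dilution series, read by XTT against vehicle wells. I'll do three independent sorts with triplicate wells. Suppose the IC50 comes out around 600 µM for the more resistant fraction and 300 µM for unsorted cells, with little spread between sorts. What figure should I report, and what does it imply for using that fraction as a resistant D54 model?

Dielectrophoresis separates cells by their electrical properties, and the later XTT assay tests whether their descendants differ in drug response. Because IC50 describes the whole population, enrichment is best expressed as a ratio to the matched unsorted cells.

Y-27632 can alter cell shape and survival, so it is reasonable to ask whether it creates the difference. However, the unsorted cells receive the same exposure, and the inhibition is reversible. A few hours at 5 µM, followed by 2–3 passages without it, is very unlikely to produce a twofold gap. Any immediate effect on capacitance would not undo a resistance difference measured independently afterward.

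Report a 2.0-fold increase in temozolomide IC50, about 600 versus 300 µM. Calculate the ratio within each sort and give the geometric mean and confidence interval, with n = 3. This does not mean there are twice as many resistant cells. The fraction is a reasonable model of modest, reproducible relative resistance that persists for at least 2–3 passages, so use it within that window alongside passage-matched unsorted cells.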